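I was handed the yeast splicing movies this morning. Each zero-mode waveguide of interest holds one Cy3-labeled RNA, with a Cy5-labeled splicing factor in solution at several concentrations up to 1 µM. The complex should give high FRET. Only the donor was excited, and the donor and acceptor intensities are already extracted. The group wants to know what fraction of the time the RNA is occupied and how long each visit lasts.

Above all, I must require the donor to fall before I call anything bound. I will score every frame as **M = A × (D − D0)²**, where A is acceptor intensity, D is donor intensity, and D0 is that RNA's unbound donor level.

My habit would be to threshold A/(A + D). But labeled protein sticks to waveguides and adds wandering acceptor light, even when only the donor is excited. Aluminum also quenches Cy5, so true binding may read just 0.5–0.6, and stray light of roughly 0.4 × D0 would cross my midpoint. I would overestimate occupancy. Stuck protein leaves the donor alone, so it barely registers in M.

Here is my order of work.

1. I will correct for background and bleed-through, then look for acceptor drift over a flat donor.
2. I will remove blinks and bleaching, recognizing them by a donor that falls past its bound level to background. Total intensity could fool me, since sticking inflates it.
3. I will estimate each D0 from the median of the upper donor plateau and calculate M.
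4. I will set one threshold per trace, between the baseline and the clearly anticorrelated events. One eighth to one quarter of the bound level is my starting point, provided it clears the noise. M scales with brightness cubed, so wells cannot share a cutoff.
5. I will count frames above threshold for occupancy and time each run for dwell lengths.

Then I will overlay the calls on the waviest traces and look for opposing steps at both ends. I should request a nonbinding RNA mutant with labeled protein present, since buffer alone cannot reveal sticking. For simple binding, association should scale with concentration while lifetimes hold steady.

These checks matter because the score rests on example traces from one protein–RNA system. It could miss low-FRET complexes, and I cannot get distances from it.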